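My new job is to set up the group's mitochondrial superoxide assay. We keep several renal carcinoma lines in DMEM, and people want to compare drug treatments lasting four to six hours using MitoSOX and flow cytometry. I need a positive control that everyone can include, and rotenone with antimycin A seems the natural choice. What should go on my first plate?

Some renal carcinoma lines give a big MitoSOX response to these inhibitors at this time point only without glucose, and taking glucose away does little by itself. If I simply dose the growth medium, I could end up throwing out perfectly good dye. A flat trace wouldn't even tell me that superoxide was absent.

So my draft control is 0.5 µM rotenone and 100 µM antimycin A in glucose-free DMEM. That's a lot of antimycin, but I can't count on the same behavior with less.

Since other groups' results conflict, I want my own comparison. Each line gets four hours of vehicle or inhibitors, in media differing only in glucose. Then I'll stain for 30 minutes with 5 µM MitoSOX and wash in PBS.

Starvation will kill SLC7A11-high cells in that time, so I need a live gate. Propidium iodide overlaps MitoSOX, so I'll order a far-red stain.

I'll compare live-cell medians within each medium. Lines that shift clearly with glucose will stay in normal DMEM, and those that shift only without it will get the glucose-free control.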